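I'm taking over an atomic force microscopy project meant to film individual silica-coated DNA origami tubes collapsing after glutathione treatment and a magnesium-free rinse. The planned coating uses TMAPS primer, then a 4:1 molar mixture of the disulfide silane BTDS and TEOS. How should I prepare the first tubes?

I could end up filming nothing. On origami crystals, even a 5:1 mixture gives a coating that glutathione doesn't dissolve. Tubes may differ, and experience with mixtures varies among labs.

I'll keep TMAPS, drop TEOS and rotate for four days with BTDS at 125-fold excess over nucleobases. Alongside, I'll grow the mixture at equal dose and time. Both get incubated with and without glutathione, washed free of magnesium and checked by gel. Microscope time goes to tubes that collapse only after reduction, starting with the BTDS-only batch if it passes.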